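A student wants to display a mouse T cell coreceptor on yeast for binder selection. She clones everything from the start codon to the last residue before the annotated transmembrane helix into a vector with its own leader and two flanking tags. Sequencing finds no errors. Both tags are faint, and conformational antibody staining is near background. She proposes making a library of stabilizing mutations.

Question 1: Why is her proposal premature?

Answer: She retained the native signal peptide, and the annotation may include a hydrophobic membrane-proximal stretch. Either can strongly dim both tags and nearly erase conformational binding.

Question 2: What should she do first?

Answer: She should compare constructs with and without each segment, preserving the fold and epitopes, and divide each geometric mean fluorescence by the trimmed construct's value.

Question 3: When should she suspect the fold?

Answer: She should suspect it if trimming restores the tags but binding stays weak. Evidence comes from one protein, so she must test hers.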